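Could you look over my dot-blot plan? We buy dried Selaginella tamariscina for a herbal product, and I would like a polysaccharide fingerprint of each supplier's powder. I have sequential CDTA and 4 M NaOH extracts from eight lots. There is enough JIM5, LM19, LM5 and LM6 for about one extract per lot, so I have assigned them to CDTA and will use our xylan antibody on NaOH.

Move all four pectin antibodies to NaOH, and spend any remainder on CDTA. Selaginella is a spikemoss, and spikemosses release homogalacturonan, galactan and arabinan epitopes mainly in alkali. Your plan could make every lot look pectin-poor.

Keep JIM5 in that set. Although alkali removes the methyl esters it prefers, it can still detect homogalacturonan extracted with 4 M NaOH. Its response varies between labs, so read it alongside LM19, which binds unesterified homogalacturonan. Few spikemoss species have been examined, so check both extracts from one lot before committing the rest.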